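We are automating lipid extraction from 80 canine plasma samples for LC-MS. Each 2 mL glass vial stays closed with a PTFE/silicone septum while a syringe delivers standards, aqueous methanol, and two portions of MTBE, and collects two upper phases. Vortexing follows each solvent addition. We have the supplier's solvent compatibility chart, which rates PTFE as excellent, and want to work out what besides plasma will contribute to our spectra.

The vortexing comes after the piercing, so the chart describes a barrier that is already broken. Start from the fact that an extract contains soluble material from every surface the solvent touches. Punctures fracture the thin PTFE face, and vortexing carries MTBE through the cracks to the silicone. The extract therefore gains polysiloxanes, which can suppress ionization and occupy fragmentation scans.

Since every layer will get wet, every layer must be inert. This leads to plain PTFE discs without backing, which should cut those peaks roughly a hundredfold or more.

Two consequences follow. A blunt needle can punch fragments from the disc, so fit a conical side-port needle (point style 5). The hole also stays open, so add labeled standards before extraction, keep waiting vials near 4°C, and process them promptly.

The expected reduction rests on limited evidence. Verify it by taking blanks through all punctures and vortexing with each closure, then comparing ions spaced 74.019 Da apart. Weigh pierced vials across the longest wait to check evaporation.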